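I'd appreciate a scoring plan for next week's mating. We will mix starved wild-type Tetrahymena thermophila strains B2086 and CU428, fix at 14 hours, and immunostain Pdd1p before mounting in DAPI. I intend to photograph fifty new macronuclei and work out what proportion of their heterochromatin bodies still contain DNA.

Add an anti-DNA antibody to your staining, and score the bodies in that channel. At 14 hours they contain DNA and label intensely with the antibody, but they look depleted with DAPI, so your present plan would undercount them. Outline each Pdd1p focus and record its antibody signal against the surrounding nucleus, confirming that DNase treatment and antibody omission each remove it. Back this up with FISH for Tlr1, an eliminated element found inside the bodies at that hour. Report the proportion labeled and their relative staining, without converting brightness into DNA concentration.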